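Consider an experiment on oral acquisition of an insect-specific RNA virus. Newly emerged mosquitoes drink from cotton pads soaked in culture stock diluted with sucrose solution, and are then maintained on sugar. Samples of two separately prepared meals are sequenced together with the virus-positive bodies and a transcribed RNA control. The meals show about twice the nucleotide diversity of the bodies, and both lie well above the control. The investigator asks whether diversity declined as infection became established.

Interpreting such a decline begins with the composition of the meal. Viral RNA recovered from blood can bear a batch-dependent surplus of low-frequency G>U changes, tentatively attributed to guanine oxidation. A bloodmeal is therefore accepted as a baseline only after its twelve substitution rates have been compared with those of the mosquitoes. These meals consisted of stock and sucrose. With no blood in the experiment, that source of inflation is absent, and the standard comparison is appropriate.

Bring all samples to equal depth and call their variants individually, using the RNA control to judge background error. Retain every substitution class. For each adequately covered site, square the allele frequencies, add them and subtract the sum from one. The mean across sites is the sample's nucleotide diversity. Divide each body's value by that of its own meal, and summarize the ratios with a confidence interval.

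Ratios consistently near one half support the straightforward reading that diversity fell during establishment. Attributing the loss to a bottleneck or to selection requires further analysis, such as comparing synonymous and nonsynonymous variants.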